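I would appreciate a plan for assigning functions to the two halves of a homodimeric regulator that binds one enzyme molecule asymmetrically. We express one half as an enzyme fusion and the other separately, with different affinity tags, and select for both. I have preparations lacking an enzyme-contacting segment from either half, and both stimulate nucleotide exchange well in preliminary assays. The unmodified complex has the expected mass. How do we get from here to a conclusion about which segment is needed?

Make the conclusion depend on each mutant's physical state during the assay. Your mass measurement covers only the unmodified complex. Enzyme contacts can help retain the separately expressed subunit, so removing one can break the assembly without touching the dimer interface. When the deletion is on the fusion, the departing subunits are wild type. Their homodimers may act on other enzyme molecules, making an essential segment appear optional.

First, complete the panel with a double deletion, the enzyme by itself, and mixtures of enzyme and unlinked regulator.

Second, inspect early and late eluate from the second affinity step on a gel. Regulator homodimers have two copies of that tag and are retained longer. Late enrichment of the separate chain therefore warns of reshuffling. Collect just the early, stoichiometric material.

Third, polish by cold gel filtration and use the protein without delay. Low temperature appears to help, although dissociation can resume afterward.

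Fourth, and most importantly, run size exclusion with multiangle light scattering on every construct at the reaction temperature, preferably in reaction buffer. Search for liberated homodimer and for assemblies of roughly double the intended mass. Use measured masses, because flexible regions shift elution volumes.

Fifth, compare binding, release and turnover across the panel. Express retained activity from rates as (mutant − double deletion)/(wild type − double deletion). A linked complex can outpace unlinked components, so a mutant that matches the unlinked wild-type control may be working through free regulator. Conflicting answers from different assays are also a warning.

Finally, draw conclusions only from samples that remain a single species of the right mass. Two single mutants that neither separate nor trade subunits can be compared directly. For an unstable one, label the rate as that of a mixture, whether it is high or low.

Finding free dimer does not prove that it restores activity. Add increasing amounts to the double deletion to see whether it could.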